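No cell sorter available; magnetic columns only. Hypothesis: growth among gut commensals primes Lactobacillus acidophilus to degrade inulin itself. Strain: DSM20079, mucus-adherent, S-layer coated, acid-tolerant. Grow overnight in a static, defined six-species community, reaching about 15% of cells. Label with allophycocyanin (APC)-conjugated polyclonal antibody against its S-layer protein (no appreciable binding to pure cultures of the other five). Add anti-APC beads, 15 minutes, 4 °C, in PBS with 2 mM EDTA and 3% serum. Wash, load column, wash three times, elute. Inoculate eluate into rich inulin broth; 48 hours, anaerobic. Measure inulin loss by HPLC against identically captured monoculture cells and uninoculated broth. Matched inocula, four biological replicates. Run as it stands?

HPLC measures inulin lost from the broth, whichever organism removes it. Attributing extra loss to primed L. acidophilus therefore requires that other species contribute negligibly throughout the assay.

Uninoculated broth accounts for spontaneous breakdown. Identical capture of monoculture cells accounts for antibody, bead, cold and EDTA exposure, while matched inocula cover starting numbers. The pure-culture tests make direct antibody cross-reaction unlikely.

Those tests do not establish purity after mixed growth, however. An adherent, S-layer-coated strain grown statically may form aggregates with its neighbours, and a column retains anything attached to a labelled cell. Washing removes most free cells, and EDTA weakens cation bridges, but neither reliably separates cells held by hydrophobic or protein contacts. With other species making up 85% of the input, carryover is a substantial risk.

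Its effect then depends on growth. A contaminant at 1% needs only about seven doublings to match the original inoculum, easily achievable within 48 hours in rich anaerobic broth, especially if it uses inulin well. Acidification might favour L. acidophilus, but nothing stated shows that it would stop the other five in time. The monoculture control contains no such passengers, so carryover could produce exactly the predicted result in all four replicates.

Colony purification would remove passengers, but the intervening generations could erase priming. Checking purity only at elution would miss later outgrowth. A short assay limits that outgrowth and also tests the cells while any induced state is most likely to persist.

The experiment should not run as it stands. Replace the 48-hour culture with an incubation of a few hours, using concentrated, matched eluates and an inulin concentration low enough to reveal modest loss. Quantify all six species by specific qPCR at the start and end, and attribute extra degradation to priming only if the other five remain too scarce to explain it.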